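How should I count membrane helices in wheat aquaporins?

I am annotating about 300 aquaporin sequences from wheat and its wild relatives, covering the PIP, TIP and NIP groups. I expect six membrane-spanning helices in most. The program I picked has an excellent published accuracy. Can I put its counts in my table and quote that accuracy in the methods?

Collections like yours arise through gene duplication and shared ancestry, so a predictor faces nearly the same problem repeatedly. Published benchmarks remove such repetition. A weakness that barely dents the published score could therefore spoil an entire subfamily, however familiar the fold and whether or not the program uses profiles.

For a descriptive table, prefer curated counts, acknowledging that many are predicted. For the remaining sequences, do this.

1. Strip any transit or signal peptides, setting the end exposed by signal cleavage as non-cytosolic.
2. Measure several different predictors' per-protein accuracy on well-characterized PIPs, TIPs and NIPs. Report those values.
3. Borrow experimental topology where identity exceeds 40%, coverage exceeds 80% of your query, and all helices align.
4. Take a weighted vote at each residue, giving predictors their fractional accuracy and experiments about 20. Divide by the total weight and constrain a topology hidden Markov model with the results.
5. Examine uncertain calls and counts other than six.

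The family-level evidence comes from older tools on GPCRs and differs between labs, so let step 2 show whether aquaporins are affected.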